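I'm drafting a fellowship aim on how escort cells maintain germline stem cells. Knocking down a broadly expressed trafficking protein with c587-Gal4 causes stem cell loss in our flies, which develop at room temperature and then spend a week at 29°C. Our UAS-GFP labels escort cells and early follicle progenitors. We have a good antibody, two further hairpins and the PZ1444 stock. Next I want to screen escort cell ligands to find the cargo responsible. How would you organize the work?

The usual route is to assign the phenotype to the GFP-positive cells and screen their ligands, but GFP can underestimate where RNAi acts. With c587 on your schedule, cap cell staining can be essentially eliminated. The likely cause is Gal4 activity too faint to report, perhaps aided by expression in larval somatic precursors. Your cargo could therefore come from cap cells, and an escort cell screen could miss it.

1. Write the aim assuming depletion in escort, early follicle and cap cells. Expect the germline to be spared, and describe the terminal filament as presumably spared but unverified.

2. Cross in PZ1444 and stain knockdown and control ovaries on exactly the schedule that causes stem cell loss. The marker labels both cap and escort cells, so separate them by position and shape.

3. For each cell type, divide background-subtracted knockdown intensity by background-subtracted control intensity. Compare cap cells with control cap cells, since they may start dimmer than escort cells. Germ cells can be your staining reference if they express the protein.

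4. Repeat with your other hairpins, and stain some flies before the shift to see whether loss has begun. Gal80ts can limit developmental knockdown, although it will not stop weak adult activity at 29°C.

5. If cap cells are depleted, state that stem cell loss could arise in cap cells, escort cells or both. Separate these with a more restricted driver, or restore an RNAi-resistant protein in one cell type independently of Gal4. Validate either tool by staining.

6. Build the ligand list from whichever cells prove to need the protein.

The evidence for cap cell depletion is qualitative and covers few proteins, and a stable protein or weak hairpin may leave those cells intact. Get your own stain before committing the aim to one cell type.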